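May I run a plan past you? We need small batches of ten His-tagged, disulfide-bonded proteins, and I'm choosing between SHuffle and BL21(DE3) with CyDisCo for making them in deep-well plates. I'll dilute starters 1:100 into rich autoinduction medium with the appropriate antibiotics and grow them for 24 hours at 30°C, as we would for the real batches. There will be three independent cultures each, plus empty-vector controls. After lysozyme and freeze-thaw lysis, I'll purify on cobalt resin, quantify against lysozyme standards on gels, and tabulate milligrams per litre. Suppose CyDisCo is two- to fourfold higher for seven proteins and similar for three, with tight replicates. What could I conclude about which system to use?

I'd use CyDisCo as the default for all ten. It would give you two to four times as much purified soluble protein for seven, with no apparent penalty for the other three, and differences that large with tight independent replicates are well beyond normal gel scatter. The empty-vector lanes tell you that you're measuring the right bands, and any staining bias against lysozyme cancels when you compare a protein with itself.

I do wonder whether a fixed 24-hour harvest favours BL21(DE3), since SHuffle often grows more slowly and autoinduction only starts once the glucose is used up. Some of the gap could then come from lower biomass or a shorter induction. That would matter if you were claiming that one system folds proteins better per cell. But you're choosing a production method, and you'll have tested the same plates, medium, temperature and timing as the real batches. If faster growth is part of the advantage, you get that advantage in every batch. So milligrams per litre is the right comparison, and it favours CyDisCo.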